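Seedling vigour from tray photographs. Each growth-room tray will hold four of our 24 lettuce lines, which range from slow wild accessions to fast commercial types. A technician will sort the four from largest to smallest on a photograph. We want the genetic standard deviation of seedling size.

1. Anticipate the ratio of genetic to residual standard deviation. Around two or higher, precision-weighting means from sparsely replicated ranks tends to understate genetic spread.
2. Simulate these trays, since that finding covers simulated three-variety farm rankings. Run several ratios, including high ones, at least 30 times each. Compare ranked and unranked estimates with the truth, counting failed fits.
3. Start at 30 trays per line below two, and more, perhaps over 100, above it, because replication reduces the shortfall.
4. If both analyses miss, redesign. If only ranks disappoint, add trays or measure leaf area.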